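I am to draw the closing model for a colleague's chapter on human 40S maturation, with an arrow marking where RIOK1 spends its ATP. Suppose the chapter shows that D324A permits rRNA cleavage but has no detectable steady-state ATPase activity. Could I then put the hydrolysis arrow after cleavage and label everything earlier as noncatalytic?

I couldn't on that evidence. Steady-state assays can miss one turnover with retained products, and D324A probably manages one: density on matured subunits fits ADP and a phospho-aspartate. That doesn't reveal its nucleotide state before rRNA cleavage.

I'll request single-turnover time courses using alpha-labelled ATP, denatured to recover bound ADP, for wild type, D324A and a binding-deficient control, with and without particles. If D324A tops the control, we'll try buffer, ATP and non-hydrolysable AMP-PNP on stalled particles. Meanwhile, I'll draw the arrow dashed and omit "noncatalytic".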